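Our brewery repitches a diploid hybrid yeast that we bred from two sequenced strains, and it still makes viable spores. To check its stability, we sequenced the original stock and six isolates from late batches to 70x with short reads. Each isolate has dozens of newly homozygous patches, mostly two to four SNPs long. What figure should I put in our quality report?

Tallying every patch is the usual move, but it can exaggerate instability, because shared alignment errors can make neighboring heterozygous SNPs look homozygous even at 70x. Report only runs of ten or more same-parent SNPs, measured before merging, and mark the remainder unconfirmed. Ten is provisional for your strain, so sequence all four spores of a tetrad from several isolates. Genuine patches segregate 4:0, while 2:2 or 3:1 exposes a miscall. Set your final minimum at the lowest SNP count from which no patch is contradicted.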